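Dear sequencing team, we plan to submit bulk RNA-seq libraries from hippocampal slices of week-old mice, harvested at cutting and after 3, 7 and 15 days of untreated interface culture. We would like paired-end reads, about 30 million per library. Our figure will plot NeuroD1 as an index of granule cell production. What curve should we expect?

Your index borrows its interpretation from living brain. Once tissue is explanted, a gene can keep being expressed after the process it normally accompanies has slowed, and summing over all cells conceals the mismatch.

You may therefore get a nearly flat line, and mistake it for sustained neurogenesis. By qPCR, NeuroD1 in such slices can remain close to baseline for two weeks while production drops about 90%. Incomplete shutdown in maturing cells might explain this. Sequencing samples the same RNA, so we suspect it will agree.

Plot DCX and Hes5 against the freshly cut samples instead, since NeuroD1's specificity in vivo doesn't qualify it here. Their qPCR levels roughly halve by day 3 and later reach 20–30%, although normalisation may shift your figures. Label the axis as expression, and reserve sister slices for BrdU/Prox1 counts to check that the curves fall along with production.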